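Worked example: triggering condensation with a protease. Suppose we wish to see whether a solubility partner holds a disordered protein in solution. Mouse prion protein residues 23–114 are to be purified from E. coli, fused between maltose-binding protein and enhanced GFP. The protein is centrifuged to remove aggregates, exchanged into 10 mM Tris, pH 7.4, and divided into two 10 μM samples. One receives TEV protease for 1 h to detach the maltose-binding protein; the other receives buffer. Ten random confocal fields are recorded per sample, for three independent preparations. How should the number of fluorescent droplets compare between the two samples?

Let's ask what makes a bright spot. The confocal sees locally concentrated GFP, and after cleavage GFP stays on the prion fragment, so we are following the right piece. Cutting creates no new fluorophore. If nothing condensed, both samples would show an even glow.

Should this fragment condense? Residues 23–114 are disordered, with aromatic-rich repeats and two basic clusters. These support cation–π contacts and attraction to negatively charged GFP, which our low-salt buffer barely screens. Removing the bulky, soluble maltose-binding protein should favour those contacts, making condensation at 10 µM reasonable.

What else could give spots? Aggregates could, but we have spun out existing ones, and any survivors would appear in both halves of the preparation. Aggregates formed after cleavage would tend to be irregular, whereas droplets are round and fuse. Bacterial nucleic acid could also help this basic fragment condense. It would be shared by both samples, so it would affect our explanation of the droplets more than the comparison, and an A260/A280 reading would flag substantial carryover. TEV itself is not fluorescent and, at catalytic amounts, is unlikely to supply a scaffold.

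We should therefore expect many more fluorescent droplets with TEV, and diffuse fluorescence with few or none in the buffer sample. We should image at the same height and time, since droplets settle. That result would support the idea that maltose-binding protein holds the prion–GFP fusion in solution.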